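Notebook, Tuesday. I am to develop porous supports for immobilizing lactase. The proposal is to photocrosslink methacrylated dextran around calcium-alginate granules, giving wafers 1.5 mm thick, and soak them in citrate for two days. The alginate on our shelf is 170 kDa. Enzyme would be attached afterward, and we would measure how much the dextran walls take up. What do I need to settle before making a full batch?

I need to know whether the alginate leaves, since any remainder could affect enzyme uptake. Watching loose granules dissolve won't tell me. Free gels disappear within 20 minutes, but inside 1 mm gelatin methacryloyl discs, 170 kDa alginate leaves residue after two days in citrate. Not every lab finds the same, and clearance from dextran isn't established. If it behaves similarly, I would be measuring uptake by two polymers.

I'll cast real-size wafers with fluorescein-labeled granules and others with no alginate. After confirming that the labeled ones are clearly brighter, I'll give both the planned soak and reimage their centers without touching the settings.

If signal persists, my first thing to try is shorter alginate, since 16 kDa material clears from those gelatin discs in 48 hours by fluorescence. That means stirring a covered 20 mg/mL aqueous solution at 80 °C for three days, dialyzing against water at a 3.5 kDa cutoff, freeze-drying and repeating the labeled test.

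I'll keep the shelf stock if it reaches the blank and switch if only the shortened batch does. If neither does, I'll retest thinner wafers or longer soaks, then change templates if necessary.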